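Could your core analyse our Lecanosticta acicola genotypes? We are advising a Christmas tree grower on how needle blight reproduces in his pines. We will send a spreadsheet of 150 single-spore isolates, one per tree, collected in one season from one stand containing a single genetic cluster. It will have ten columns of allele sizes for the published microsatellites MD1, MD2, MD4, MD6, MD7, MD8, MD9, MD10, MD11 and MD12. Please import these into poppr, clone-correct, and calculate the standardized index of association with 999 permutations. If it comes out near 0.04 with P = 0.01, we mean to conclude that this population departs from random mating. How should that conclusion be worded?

With 150 haploid isolates and ten loci, we should have power to detect quite weak association, provided clone correction leaves most of the sample. Single-spore cultures remove mixed genotypes, one isolate per tree limits local resampling, and clone correction stops repeated conidial genotypes from driving the statistic. One season, one stand and one cluster also leave little room for association created by pooling populations. The 999 permutations resolve P = 0.01 well enough.

The size of the effect deserves more thought. Ten loci give 45 pairs, and the standardized index is roughly a weighted average of their correlations. If the loci are similarly variable, one perfectly associated pair contributes about 1/45, or 0.022, and two contribute about 0.044. So a couple of tightly linked pairs could supply our whole result in a randomly mating population, and even one could make it significant. The permutations would not protect us, because they shuffle every locus independently, which assumes the markers are unlinked.

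Being published doesn't establish that these markers lie far apart in the genome, although we have no evidence here that any are neighbours. The same spreadsheet can show whether this matters. Physical linkage would concentrate the signal in a few pairs, whereas partial clonality or inbreeding should spread it more widely. Even a widespread signal at 0.04 would leave room for plenty of sexual reproduction, so the grower shouldn't hear that airborne ascospores are absent.

We'll run the analysis with pair.ia added, since linkage is a real but unproven risk. Claim nonrandom mating only if significance survives dropping one locus from each standout pair. Then write: "Clone-corrected isolates showed weak but significant multilocus association, consistent with a modest departure from random mating; this does not exclude frequent sexual reproduction." Until then, we can confidently report only association among the markers.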